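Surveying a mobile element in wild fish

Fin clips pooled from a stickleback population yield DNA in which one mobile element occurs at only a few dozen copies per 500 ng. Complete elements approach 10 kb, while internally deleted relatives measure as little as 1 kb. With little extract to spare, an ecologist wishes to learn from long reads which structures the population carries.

Such a mixture can usually stay together if its amplification is periodically stopped, purified and restarted. Multiplying an assumed short-fragment advantage across every cycle overlooks these interruptions and encourages wasteful fractionation.

In each of about six reactions, pre-amplify 500 ng with LongAmp Taq for six cycles and purify. Attach unique molecular identifiers and universal tails in two nested cycles, then clean with 0.9× beads in buffer favoring fragments above 1.5–2 kb.

The decisive stage consists of four rounds of ten cycles with universal primers, each cycle extending for ten minutes at 65°C. Follow every round with a 1.0× bead cleanup and a 30 µl elution, and start the next with 10 µl in fresh mix. Bands should persist up to full length.

After sequencing, group by identifier pair, remove chimeras, and collapse sequences of similar size above 99.5% identity. The result describes structures more reliably than frequencies. Because experience comes from human material, compare a fish pilot with limiting-dilution products, and reserve size separation for an observed loss of long elements.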